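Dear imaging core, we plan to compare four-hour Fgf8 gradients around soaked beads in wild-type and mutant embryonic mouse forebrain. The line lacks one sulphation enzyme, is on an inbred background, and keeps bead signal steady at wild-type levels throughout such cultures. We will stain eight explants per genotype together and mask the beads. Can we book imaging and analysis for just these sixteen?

Thanks for the details. With only one harvest, we ask whether something could have run down beforehand and hidden an earlier difference. That happens after heparanase treatment, where beads lose about half their Fgf8 signal and an initially strong gradient fades, so the tissue gets blamed for what may partly be a failing supply.

The confusion depends on sources becoming unequal. Yours remain matched throughout culture, and your question concerns the four-hour profile, so direct comparison is sound.

Book the sixteen. We'll use common exposure settings, mask the beads, and measure 10 µm rings out to 200 µm with routine background subtraction. You can read differences in area and slope as tissue effects.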